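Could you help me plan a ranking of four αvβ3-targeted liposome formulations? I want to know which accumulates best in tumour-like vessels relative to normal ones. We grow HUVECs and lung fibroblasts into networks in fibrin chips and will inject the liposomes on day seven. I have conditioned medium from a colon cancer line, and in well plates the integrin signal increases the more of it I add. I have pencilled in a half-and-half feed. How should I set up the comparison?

Lower the feed to one-third conditioned medium before comparing any liposomes. Half or more gives extra integrin, but it also deforms networks until flow is erratic, which well plates cannot reveal. A good formulation could rank last simply because it never reached the vessels.

1. Give every chip complete medium for the first day, then drop supplemental VEGF and FGF, since one-third is known to work on that schedule.
2. From hour 48, combine 1 mL conditioned medium with 2 mL fresh medium carrying the other supplements at 1.5 times normal strength. Substitute matched cell-free medium in controls.
3. Rehearse this on spare chips, with and without continued VEGF and FGF in both groups, because some labs get open, unconditioned networks without withdrawal. Include a weaker dose too, as support for the limit is qualitative and comes from one line.
4. On day seven, verify that 70 kDa dextran crosses each network before injecting liposomes.
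5. After identical exposure and washout, measure fluorescence per perfused vessel area, since treated vessels are wider. Rank formulations by their treated-to-control ratio, alongside an untargeted liposome.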